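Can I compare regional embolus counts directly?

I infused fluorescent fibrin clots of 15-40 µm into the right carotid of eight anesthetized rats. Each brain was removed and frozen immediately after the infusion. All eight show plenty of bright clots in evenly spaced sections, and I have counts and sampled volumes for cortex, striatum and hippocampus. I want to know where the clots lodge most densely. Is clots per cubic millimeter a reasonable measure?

Yes, that measure suits your experiment. Fibrin counts become misleading as a record of delivery when rats survive long enough to clear the clots. At this size, they can all be undetectable by the next day, and you would need early sampling and durable beads to distinguish clearance from a failed injection. You froze the brains immediately, leaving essentially no time for clearance. The bright clots in every animal also show that delivery and labeling worked.

For each rat, divide the count in each region by the volume sampled there, which is the summed area multiplied by section thickness. Use the same detection threshold and counting rule throughout, and keep the two hemispheres separate.

Then compare regions within animals, using a repeated-measures analysis or a count model with rat as a random effect and log volume as an offset. Your sample size is eight, regardless of how many sections you imaged. Plot each rat's values, give confidence intervals for the regional differences, and describe the result as initial lodging density.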